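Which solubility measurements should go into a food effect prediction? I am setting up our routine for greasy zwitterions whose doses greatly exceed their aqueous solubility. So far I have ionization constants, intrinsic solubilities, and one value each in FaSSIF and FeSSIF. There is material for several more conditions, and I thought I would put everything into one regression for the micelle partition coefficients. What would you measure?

Best answer: Spend the material on matched media with and without lipids, and keep their fits apart. Standard recipes contain no fatty acid, yet oleic acid can reduce fasted solubility about twofold. Missing that makes fasted exposure look too high and the food effect too small.

For fasted medium, use 3 mM taurocholate and 0.75 mM phosphatidylcholine, with or without 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. The corresponding fed amounts are 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL. Measure fasted at pH 6.5 and fed at 5, 6.5 and 7, because lipids can move fed solubility severalfold in either direction.

Fit S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6), where S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, and B is bile salt molarity. Nothing there represents composition, so fit the standard and supplemented pairs independently, beginning with fasted pH 6.5 and fed pH 5.

Simulate with both sets, leaning towards the supplemented one. Its advantage is not established across compounds, so check against fasted human exposure, or report both if you have none.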